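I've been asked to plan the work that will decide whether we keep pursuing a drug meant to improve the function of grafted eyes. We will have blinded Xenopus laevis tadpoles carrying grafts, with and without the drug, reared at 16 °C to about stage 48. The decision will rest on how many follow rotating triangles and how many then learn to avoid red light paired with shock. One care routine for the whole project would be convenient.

One routine could make a useful drug look worthless. With plenty of food, tadpoles often swim too little in the pattern test to be scored. Left hungry, they fail to learn the avoidance task. Both are lessons of practice rather than controlled findings, and the reasons are unsettled, but either could leave treated and untreated animals looking equally poor. Each assay therefore gets its own feeding plan.

1. I'll include sighted animals and blind animals without grafts alongside the two graft groups. All four will be fed identically, so that a difference in meals can't pass for a drug effect.

2. I'll remove food 24 hours before the pattern test. That is workable for this stage, temperature and stimulus.

3. I'll place three to five tadpoles in each 15 cm dish of 0.1× Marc's Modified Ringer's solution, on a monitor with triangle clusters circling the outer part at 18 degrees per second.

4. At 15 minutes, I'll call each one clockwise, counterclockwise or other. The last covers animals that are still, crossing the middle or colliding. I'll then reverse the motion, repeat the call 15 minutes later, and take the mean of the phases.

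5. I'll read the graft groups against the blind baseline. I should expect around two fifths of blind animals to go with the pattern and around four fifths of sighted ones, so a graft group near 40% would show no sign of rescue. A motionless tadpole won't be entered as a failed graft.

6. I'll end the fast once pattern scoring is over. Everyone will eat directly before avoidance training, and every arena will hold food throughout.

My recommendation on the drug will come from comparing treated with untreated grafts, using pattern scores from fasted animals and learning scores from fed ones. I'll put both feeding instructions on the tank cards now.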